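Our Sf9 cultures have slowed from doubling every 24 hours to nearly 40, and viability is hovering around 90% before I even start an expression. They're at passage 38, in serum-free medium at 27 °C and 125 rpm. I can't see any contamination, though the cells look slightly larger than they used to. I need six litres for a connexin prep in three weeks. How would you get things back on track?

I'd thaw a low-passage vial today. Culture age is the likeliest cause, but enlarged, slow cells can also mean stray baculovirus, and fresh stock fixes both. Meanwhile, check the following:

1. Repeated overgrowth accelerates decline, so review your counts. Split at 2 to 4 million cells/mL back to 0.7 to 1 million.
2. For baculovirus, add filtered culture supernatant to healthy cells alongside an untreated control. Swelling and arrest within three to four days means discarding the old culture and opened medium. Always handle stocks before virus.
3. If fresh cells also slow down, try another medium lot, check the temperature with an independent thermometer, and keep vented flasks at most a third full.
4. Mycoplasma is invisible, so run a PCR and discard anything positive.

Allow seven to ten days for recovery, then a week to expand from 50 mL at 2 million/mL to six litres. With two to three days for expression, that just fits, so ask a neighbouring lab for a growing culture as backup.

Infect at about 2 million/mL, once viability exceeds 95% and doubling is back to 24 to 30 hours. Test your virus on 50 mL during the expansion, and freeze some early vials for next time.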